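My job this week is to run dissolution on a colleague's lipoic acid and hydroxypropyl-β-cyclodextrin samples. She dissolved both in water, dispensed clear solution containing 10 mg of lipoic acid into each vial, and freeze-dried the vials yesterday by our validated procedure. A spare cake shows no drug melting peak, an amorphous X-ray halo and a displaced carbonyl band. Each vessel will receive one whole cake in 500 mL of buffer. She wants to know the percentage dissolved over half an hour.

These signals appear when lipoic acid no longer forms its own crystals, as expected after drying from solution with cyclodextrin. After ball milling I would distrust them, because heat and shear at the impacts can apparently destroy over a third of this drug while leaving much the same picture. Cooling the jar does not rule that out.

These cakes never went through a mill. They were frozen and dried by a validated procedure, and using each one whole means that residual moisture cannot distort the dose. I will take the content as 10 mg and apply no correction.

I will transfer each cake completely, run three vessels, and sample at 2, 5, 10, 15 and 30 minutes. The filtered samples go on the HPLC with detection at 215 nm. Complete dissolution corresponds to 20 µg/mL, so I will express each concentration as a percentage of that, adjusting for earlier withdrawals. After the routine closing mass balance, I can send her the curve as the dissolution profile of an amorphous freeze-dried product.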